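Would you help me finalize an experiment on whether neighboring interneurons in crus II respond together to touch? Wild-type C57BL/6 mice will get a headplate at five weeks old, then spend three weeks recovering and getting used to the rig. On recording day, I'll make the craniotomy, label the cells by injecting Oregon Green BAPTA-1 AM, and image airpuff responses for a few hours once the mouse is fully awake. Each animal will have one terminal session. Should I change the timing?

Your timing is fine. A three-week interval becomes a concern when it follows an AAV2/1-hSyn-D3cpv injection into crus II. Interneurons near that injection are ready by days 3–4 and usable until around day 6, after which blebbed axons and dying cells can be seen. Such experiments call for early imaging and a structural pilot to establish a deadline.

Your label is a synthetic dye delivered on the day of recording. During the preceding weeks, the cerebellum contains neither virus nor indicator, so the interval costs you nothing. Mannitol pretreatment and next-day window mounting would serve no such purpose here.

Let the mice recover and habituate fully. On the day, allow about an hour for dye loading and make sure the anesthetic has worn off, since anesthesia abolishes these airpuff responses. Collect about 40 trials per field, correct for motion and neuropil contamination, and compare trial-by-trial responses between neighboring cells. Go ahead with the three-week preparation and single imaging session you proposed.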